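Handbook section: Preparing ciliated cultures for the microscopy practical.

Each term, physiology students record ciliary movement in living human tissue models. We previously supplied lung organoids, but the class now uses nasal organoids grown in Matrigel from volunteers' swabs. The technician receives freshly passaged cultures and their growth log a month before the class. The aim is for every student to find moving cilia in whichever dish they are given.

Nasal organoids, unlike lung organoids, mostly expand as solid balls. Their cilia normally point inward, so direct differentiation probably leaves little room for beating.

1. Expand for about ten days, then photograph the cultures as a day 0 baseline, because growth alone does not establish readiness.
2. Feed on days 0 and 2 with Advanced DMEM/F-12 containing just 1% each of HEPES, GlutaMAX and penicillin/streptomycin stocks. This interval without growth factors or inhibitors matters most, because it opens the cavities.
3. Photograph again on day 4 to verify that cavities are wider and more common.
4. Start complete PneumaCult-ALI (with supplements, heparin and hydrocortisone) plus 10 µM DAPT that day to drive ciliation, renewing it on alternate days.
5. Inspect at about 400× on days 10–14, counting motionless organoids too, since students will encounter them.
6. Hold the class soon afterward, because mature cultures stay stable for roughly two weeks.

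Step 2 has had mixed results between laboratories. Before term, rehearse with and without it and compare the fractions that beat.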